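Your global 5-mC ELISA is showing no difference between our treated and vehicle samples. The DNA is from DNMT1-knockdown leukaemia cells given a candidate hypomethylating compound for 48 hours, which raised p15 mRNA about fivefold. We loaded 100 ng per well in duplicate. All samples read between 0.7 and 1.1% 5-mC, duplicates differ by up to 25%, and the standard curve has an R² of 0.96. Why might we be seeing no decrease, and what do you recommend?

Most likely, any decrease is too small for the ELISA to resolve in this run. With duplicates differing by up to 25%, much of your 0.7 to 1.1% range could be assay noise, so the result neither shows nor excludes demethylation. We recommend bisulfite pyrosequencing or amplicon sequencing of the p15 promoter on your remaining DNA, with LINE-1 as a global measure.

These are the causes to consider, likeliest first:

1. The change is hidden by variation. DNMT1 knockdown may have lowered your baseline, leaving less to lose. Use four wells per sample and three biological replicates, quantify DNA fluorometrically, and keep washing and development times uniform. Aim for a CV below 10% and an R² above 0.98, with standards bracketing your samples.

2. The treatment was too short. Passive demethylation requires replication, and 48 hours may allow only one or two divisions, or fewer if the compound slows growth. Treat for four to six days with fresh compound at each feed, and count cells to confirm that they divide.

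3. The p15 induction is independent of methylation. Stress, differentiation and HDAC inhibition can all raise it. DNMT1 also helps recruit HDACs and EZH2, so your knockdown might let inhibitors of these switch on a gene that stays methylated. This is uncertain in leukaemia cells, but you can check by comparing p15 induction in knockdown and parental cells after 72 hours with 300 nM mocetinostat or 1 µM tazemetostat. Check too that the promoter is actually methylated in your vehicle-treated knockdown cells.

4. Demethylation is local. Loss at p15 and a limited set of other promoters would barely alter total 5-mC, so only a locus-specific assay would show it.

For the repeat, include parental cells and a positive control of about 100 nM decitabine, added fresh daily for three days. If the ELISA cannot separate decitabine from vehicle, switch to LC-MS/MS, which is better suited to small global changes.

In the bisulfite results, a fall at both LINE-1 and p15 supports global demethylation, while a fall at p15 alone suggests a local effect. If neither falls after longer treatment and decitabine works, your compound is probably inducing p15 by another route.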